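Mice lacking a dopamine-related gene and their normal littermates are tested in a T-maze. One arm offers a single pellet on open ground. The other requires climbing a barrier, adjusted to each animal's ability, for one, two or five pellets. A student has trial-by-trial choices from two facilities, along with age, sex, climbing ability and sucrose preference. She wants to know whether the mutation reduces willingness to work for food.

**1. What should she look for before comparing genotype averages, and why?**

She should look for mice that climb on every trial, even when climbing earns nothing extra. If their share is p and the others climb at rate f, the average is p + (1 − p)f. For illustration, with f = 0.2, shares of 0.24 and 0.08 give averages of about 0.39 and 0.26. The genotype with more constant climbers looks more industrious for one pellet, while a five-pellet deficit among its other members can be masked. A mixed model is no guarantee, because normal random effects may describe such a subgroup badly.

**2. What analysis should she commit to in advance?**

She should plot each mouse's climbing proportion by reward and flag always-climbers and never-climbers separately. Next she should report their frequencies by genotype and compare them with Fisher's exact test.

The central step is to fit the same model with and without the flagged mice, declaring which fit is primary. A suitable choice is mixed logistic regression with genotype, reward, their interaction, age, sex and facility, plus intercepts and reward slopes for each mouse. Both fits should supply genotype contrasts and confidence intervals at each reward and for the five-minus-one difference.

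Finally, she should compare flagged and unflagged mice on sucrose preference and climbing ability, accounting for genotype, and examine the association between sucrose preference and choice in both samples.

**3. What can she conclude if the fits disagree?**

She has two findings: how often each genotype behaves inflexibly, and how the flexible mice differ. Exclusion depends on the outcome and automatically lowers the mean more in the group losing more climbers. Constant climbing also need not mean strong motivation, since a low barrier or a simple rule could produce it.

Always-hard responding can be roughly three times as common in human patients as in controls, but that evidence is inconsistent. Her own counts must show whether it matters in these mice.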